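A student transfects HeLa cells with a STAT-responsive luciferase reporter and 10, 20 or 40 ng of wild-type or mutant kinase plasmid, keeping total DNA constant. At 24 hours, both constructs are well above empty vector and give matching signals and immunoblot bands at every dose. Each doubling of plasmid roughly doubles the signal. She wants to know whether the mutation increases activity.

**What would a hasty rejection of these data get wrong?** It would blame saturation without checking for it. Overexpressed variants can converge by 24 hours when the response reaches its ceiling, which calls for earlier lysis or less plasmid.

**Which observation settles that here?** Both signals keep doubling with dose, so a stronger variant had room to show itself.

**How should she proceed?** She should keep the 24-hour readings, divide each by empty vector, and calculate mutant over wild type at each dose. This assay shows no detectable increase in activity.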